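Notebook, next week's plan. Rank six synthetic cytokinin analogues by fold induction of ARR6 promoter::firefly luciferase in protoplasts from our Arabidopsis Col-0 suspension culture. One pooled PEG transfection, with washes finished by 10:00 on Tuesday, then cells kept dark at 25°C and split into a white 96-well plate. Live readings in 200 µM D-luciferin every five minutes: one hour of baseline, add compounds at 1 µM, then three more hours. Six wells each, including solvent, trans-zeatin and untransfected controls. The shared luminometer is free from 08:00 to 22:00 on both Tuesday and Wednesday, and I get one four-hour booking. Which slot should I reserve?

My choice is really between cells a few hours out of PEG and cells at least 22 hours old. Leaving them overnight is tempting, but what would I be waiting for? I am not expressing a receptor or effector that has to accumulate. The cytokinin receptors, phosphotransfer proteins and type-B regulators are already there, and ARR6 is a primary response gene. I only need plasmid in the nucleus and cells that have resumed translation, which should take a few hours.

Going too early does have a cost. Straight after the washes, the cells will be stressed and basal light may barely exceed the untransfected wells, leaving me a noisy denominator. Four hours of rest plus the baseline hour should mostly fix that. Basal expression may still be climbing, but every well comes from one transfection, so the solvent wells will describe that drift and I can divide it out.

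Would Wednesday give better numbers? It might give brighter ones, but I am ranking by fold induction. Overnight, luciferase made without added cytokinin can build up, with no luciferin present to turn it over. Meanwhile the plasmid can be degraded or silenced, and the protoplasts will be rebuilding walls and changing physiologically. A higher starting signal combined with weaker fresh transcription would squeeze the analogues together. Suspension cells are used to living on supplied sugar, so darkness hardly worries me, but being alive and luminous does not guarantee that they remain equally inducible. That is the risk I cannot dismiss, and waiting buys little to offset it.

Substrate seems unlikely to decide anything. Luciferin has the baseline hour to equilibrate, and these few cells should not exhaust 200 µM during the run.

I will reserve Tuesday from 14:00 to 18:00 and add compounds at 15:00, five hours after the washes. I feel quite sure trans-zeatin will respond clearly by then, and moderately sure the separation between analogues will beat what Wednesday morning would give.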